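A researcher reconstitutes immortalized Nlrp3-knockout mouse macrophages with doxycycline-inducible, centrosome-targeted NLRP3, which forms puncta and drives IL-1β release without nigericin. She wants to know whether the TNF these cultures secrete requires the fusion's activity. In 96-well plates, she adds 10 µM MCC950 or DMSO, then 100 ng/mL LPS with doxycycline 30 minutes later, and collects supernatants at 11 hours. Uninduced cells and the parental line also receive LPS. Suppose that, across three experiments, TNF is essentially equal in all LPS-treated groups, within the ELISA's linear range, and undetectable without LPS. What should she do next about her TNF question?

The question is whether TNF secretion requires the fusion's activity, so the test is whether TNF persists when that activity is absent. LPS drives TNF through TLR4 and NF-κB, and the protein is shed from the membrane by ADAM17, with no need for caspase-1. Equal secretion is therefore plausible, provided nothing in the design could have concealed a requirement.

The strongest candidate is that MCC950 fails to inhibit this construct. Forcing NLRP3 to concentrate at the centrosome might favour an active conformation that the drug binds poorly, making treated and vehicle wells equivalent. That would matter if the inhibitor were the only comparison, but uninduced cells make just as much TNF. Leaky expression from the doxycycline promoter could in turn undermine those wells, yet the parental knockout carries no fusion at all and gives the same result.

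Timing comes next. Much of the TNF is released in the first few hours of LPS exposure, while the fusion is still accumulating, and later pyroptosis could curtail production. An 11-hour supernatant might consequently hide a small late effect in either direction. However, she asked whether the TNF these cultures secrete needs the fusion, and cells lacking it produce the full amount over the same period. A time course would address a different question.

Finally, an assay ceiling or a constant background could make unequal samples look alike. The readings lie within the linear range, which excludes the first, and the signal disappears without LPS, which excludes the second. Even if 100 ng/mL stimulates the cells maximally, a strong stimulus producing a full response without NLRP3 still shows that NLRP3 is dispensable at that dose.

She should conclude that TNF secretion under these conditions depends on LPS and does not require the fusion's activity. With genetic controls agreeing across three experiments, that reading is very secure, and she can write it up without any further TNF experiment.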